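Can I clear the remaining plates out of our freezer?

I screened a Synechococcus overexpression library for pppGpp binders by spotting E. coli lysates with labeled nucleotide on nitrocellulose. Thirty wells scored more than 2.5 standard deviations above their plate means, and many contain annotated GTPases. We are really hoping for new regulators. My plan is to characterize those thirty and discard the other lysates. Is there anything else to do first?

Keep them, and rescreen the entire library with 100 µM unlabeled GTP. GTP-binding proteins in lysates also catch pppGpp, so a selective regulator could be buried among your negatives. Working only on the thirty would never find it, whereas GTP should quiet the background and let it show.

Score the new pass against its own plate means and standard deviations, and pursue anything above 2.5 in either run, since GTP also suppresses genuine targets that bind both nucleotides. Support for extra discoveries is limited, so verify newcomers using raw fractions and purified protein.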